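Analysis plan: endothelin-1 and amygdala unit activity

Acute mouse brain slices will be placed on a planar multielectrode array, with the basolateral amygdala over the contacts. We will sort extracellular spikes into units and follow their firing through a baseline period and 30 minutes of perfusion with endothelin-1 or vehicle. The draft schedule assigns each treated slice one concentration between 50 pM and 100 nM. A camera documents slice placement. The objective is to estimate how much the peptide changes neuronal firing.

The upper part of this schedule will constrict the vessels that survive in acute slices. Constriction, expected at 1 nM and above, may shift neurons relative to the contacts or injure them. A curve fitted across all doses would count the resulting loss of units as maximal neuronal inhibition.

We will therefore fix the working concentration from vessel images before examining firing. Separate pilot slices will receive 50, 100 or 200 pM while we film a large vessel beside the recorded area. We will select the highest dose giving no narrowing, no displacement and stable spike waveforms for 30 minutes. We anticipate about 200 pM, but this value comes from sparse patch-clamp evidence and requires confirmation on the array.

The primary outcome will be each slice's ratio of treatment to baseline firing at that dose, compared with time-matched vehicle. Nanomolar conditions will be dropped, and a small effect will not justify restoring them. Silencing accompanied by constriction will be reported as uninterpretable, even if an antagonist prevents it, since antagonists also block vascular receptors.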